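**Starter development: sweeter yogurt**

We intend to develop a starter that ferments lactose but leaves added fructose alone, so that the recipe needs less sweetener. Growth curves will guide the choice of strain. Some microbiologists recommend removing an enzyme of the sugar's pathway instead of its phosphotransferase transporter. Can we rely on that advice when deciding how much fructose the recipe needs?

The advice holds for E. coli PBIO729 on 1% sorbose: cells lacking the transporter genes sorAM keep feeding, while cells lacking the reductase gene sorE stop and become sorbose-sensitive. For fructose in a starter, it is a reasonable thing to try, with success to be demonstrated.

1. Test the transporter mutant first, since unnoticed feeding would cost sweetness. Grow it and its parent for 72 hours in defined medium with recipe-level fructose, lactose or no sugar.
2. Divide its broth growth-curve area with fructose by that without. Values well above one indicate use, and values well below one show inhibition.
3. Keep it if it shows no use. Otherwise, try an in-frame deletion of the earliest fructose-specific enzyme without an obvious substitute.
4. Retest and complement, since another route could bypass the block.
5. If fructose inhibits growth, see whether less helps. Record any remaining deficit as sensitivity and lost nutrition together.
6. Set the recipe using a strain that acidifies milk on schedule and leaves the fructose behind by direct assay.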